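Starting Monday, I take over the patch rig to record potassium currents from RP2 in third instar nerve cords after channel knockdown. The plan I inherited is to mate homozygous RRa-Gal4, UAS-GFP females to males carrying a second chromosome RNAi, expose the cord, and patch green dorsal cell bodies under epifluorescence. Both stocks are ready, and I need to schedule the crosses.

Those green cells would probably be aCC. At third instar, one driver-GFP chromosome usually shows only that neuron, and RP2 becomes visible with two. I could file every recording under the wrong name.

I will therefore build a stock homozygous for both the RNAi and the driver, cross it back to the driver stock, and use two-copy controls. Since findings vary between labs, I will inspect both dosages on my rig, looking for RP2 posterior to aCC, and dye-fill pilot cells to confirm their identity before collecting currents.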